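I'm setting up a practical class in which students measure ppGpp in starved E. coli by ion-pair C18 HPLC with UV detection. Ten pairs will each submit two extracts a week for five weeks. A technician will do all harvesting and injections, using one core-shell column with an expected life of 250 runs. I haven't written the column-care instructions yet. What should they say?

Inexperienced hands would be most people's fear, but your technician is doing the delicate steps. Think instead about a hundred crude samples crossing one reusable surface. Each can leave a little behind, and unless the cleaning suits that particular deposit, later users inherit a different instrument.

Here the deposit is probably divalent metal, which binds phosphate groups and is poorly removed by water or organic solvent. By week two or three, at 30–50 injections, ppGpp can become a sharp peak overlapping a flat one. Students integrating only the former would get low values and blame their cultures.

Specify an EDTA wash after each week's class, once you've confirmed that the column accepts pH 8. Reasonable starting volumes for a 150 × 4.6 mm column are 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and immediately 30 mL of 5% acetonitrile. Only then use strong solvent, and reload the ion-pair reagent until retention settles. Judge the column by a ppGpp standard every ten injections. Rehearse with spiked extracts too, since reliable ppGpp or pppGpp values may require anion exchange despite this care.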